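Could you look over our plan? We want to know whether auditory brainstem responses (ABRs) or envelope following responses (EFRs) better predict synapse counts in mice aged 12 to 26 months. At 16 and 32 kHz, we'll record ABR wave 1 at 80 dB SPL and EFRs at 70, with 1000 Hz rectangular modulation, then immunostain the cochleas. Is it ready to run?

One of your contestants gets only a single setting, near the top of its range. High drive can suppress a confound while also washing out the differences you want, so a contest between methods can turn into a contest between settings.

Your ABR is the one at risk, perhaps because loud tones bring in cochlear regions beyond those you'll count. You could declare the EFR the winner without having seen the ABR at its best.

With broad age-related loss, wave 1 at 60 dB SPL outpredicts both the 80 dB amplitude and growth slopes, despite varying outer hair cell function, and roughly ties the best EFR. Add 60 before you start, and 70 if time permits, with enough averages for your oldest ears. Then compare errors by repeated ten-fold cross-validation, keeping each mouse's data together and choosing the level within the training folds.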